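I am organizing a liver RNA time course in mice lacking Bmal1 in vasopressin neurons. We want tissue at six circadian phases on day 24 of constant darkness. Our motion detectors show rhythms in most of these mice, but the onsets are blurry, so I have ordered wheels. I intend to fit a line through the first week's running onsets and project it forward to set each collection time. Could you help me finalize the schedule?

Run a pilot before committing tissue, because there may be no running rhythm left on day 24. Although this genotype generally stays weakly rhythmic under motion detectors, expect most animals on wheels to pass through split, long-period activity and lose the rhythm around days 10–20. Your projection would then assign phases you could not verify. Experience differs between labs, which is another reason to test your colony.

1. Keep mutants and controls in darkness for four weeks, logging motion or temperature both with and without wheels. Wheels have not been shown to cause the loss.
2. Calculate separate chi-square periodograms for days 1–10 and 19–28. A pooled analysis can look significant from the opening days alone.
3. Count the rhythmic animals for each readout and window, confirming that controls pass and mutants still run enough to score.
4. Schedule collection from whichever readout remains rhythmic, using the cycles just before sampling.

If none gives a dependable phase, collect earlier. Disorganized running would not by itself mean that the brain or liver clock had stopped.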